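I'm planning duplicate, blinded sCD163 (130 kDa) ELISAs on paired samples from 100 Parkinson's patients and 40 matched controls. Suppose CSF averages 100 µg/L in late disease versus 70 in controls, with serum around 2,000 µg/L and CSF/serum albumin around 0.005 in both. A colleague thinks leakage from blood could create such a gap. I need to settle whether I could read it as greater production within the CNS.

Blood proteins enter CSF passively, and larger ones reach lower CSF/serum ratios. Albumin, at about 66 kDa, comes from the liver, so its ratio reflects the combined effect of barrier permeability and CSF turnover. A value of 0.005 is normal, and it is the same in both groups.

Could leakage still supply the gap? If sCD163 crossed as readily as albumin, blood would contribute 2,000 × 0.005, or 10 µg/L. At 130 kDa it should behave more like IgG, with roughly half albumin's ratio, giving around 5 µg/L. Even the generous figure is only a third of the 30 µg/L difference. With equal serum concentrations and albumin ratios, both groups also receive the same contribution, so it cancels. Supplying another 30 µg/L would take at least about four times the transfer in patients, which would be obvious in their albumin ratios.

Subtracting the blood contribution leaves roughly 90 to 95 µg/L of local origin in late disease and 60 to 65 µg/L in controls. I'll report the CSF concentrations alongside each person's sCD163 index, which is the CSF/serum sCD163 ratio divided by the albumin ratio. At these means it is about 10 versus 7.

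Provided the difference is statistically supported, I can read it as greater sCD163 production within the CNS. Leakage cannot account for it.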